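Cells react to the things we do before an experiment, and we easily mistake the reaction for their nature. Consider a Candida mutant lacking the protective sugar trehalose. Diluting it in ordinary saline kills some cells, probably osmotically, so colony counts underestimate how many were alive. Replicate plates can agree beautifully, because all suffered the same dilution.

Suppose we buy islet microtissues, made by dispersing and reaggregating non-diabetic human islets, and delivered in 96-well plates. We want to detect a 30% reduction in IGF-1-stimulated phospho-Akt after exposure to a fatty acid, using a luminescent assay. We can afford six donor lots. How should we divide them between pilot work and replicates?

Dispersal and delivery are our saline step, shared by every well. If they flatten the stimulated signal, six lots could agree that the fatty acid does nothing, simply because there was nothing to reduce. And while the microbiologist can change diluent, we receive our material already processed.

Intact shipped human islets can be resistant to insulin and IGF-1 without any diabetes, partly from mTOR/S6K1 feedback that stress may initiate. The evidence across labs is mixed, and for microtissues this is just a suspicion.

So give two lots to a pilot. Compare vehicle, 100 ng/mL IGF-1, MSDC-0160 to lower mTOR activity (10, 20 and 50 µM), and both together for 90 minutes. If only the combination raises Thr308 and Ser473, calculate replicates from that response, and report any fatty acid effect as measured in sensitized tissue.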